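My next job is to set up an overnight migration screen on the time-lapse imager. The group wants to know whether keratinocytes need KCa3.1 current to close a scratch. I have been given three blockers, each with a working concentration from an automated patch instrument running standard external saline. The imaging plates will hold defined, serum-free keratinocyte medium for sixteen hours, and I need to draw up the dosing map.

I cannot fill in doses yet. Those concentrations describe saline, and medium can strip away much of a blocker's effect in minutes, serum or no serum. A scratch might close normally just because the channels stayed active. I will send dilution series back to the patch instrument after fifteen minutes in keratinocyte medium and after sixteen hours on cells, measuring block against drug-free medium. Each compound's imaging doses must reach strong block at sixteen hours, with specificity checks if that means going higher. Without that verification, I will label normal closure inconclusive.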